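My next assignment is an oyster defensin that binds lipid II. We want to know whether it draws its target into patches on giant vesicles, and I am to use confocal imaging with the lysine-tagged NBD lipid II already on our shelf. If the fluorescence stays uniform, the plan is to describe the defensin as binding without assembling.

I can't accept that negative alone. This probe hides plectasin's clustering, though whether it does so for our defensin is unknown. If I see nothing, I'll compare it with lipid II carrying NBD at the isoprenyl tail's far end, both at 0.4 mol% under matched conditions, with untreated and teixobactin controls. Patches with only the tail probe, backed by dye-free atomic force microscopy, mean I switch. Similar patches with both mean I keep our stock. If both stay blank, I'll test without dye before excluding assembly.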